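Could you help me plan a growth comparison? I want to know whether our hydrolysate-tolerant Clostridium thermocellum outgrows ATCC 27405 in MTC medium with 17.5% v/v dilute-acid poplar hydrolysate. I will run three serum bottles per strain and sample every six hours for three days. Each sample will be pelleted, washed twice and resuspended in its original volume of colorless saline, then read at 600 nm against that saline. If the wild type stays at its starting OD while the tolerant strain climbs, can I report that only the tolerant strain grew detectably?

Your cells reach the cuvette in fresh saline, and that same saline is your blank. The background therefore matches at every time point, and you can read the curves in the usual way.

The trouble with this organism arises when whole culture is read against uninoculated hydrolysate medium. C. thermocellum can lighten poplar hydrolysate medium enough to read below that blank, judging from negative readings and visible fading rather than measured color. Lost color then offsets the turbidity of new cells. Whether the cells degrade colored compounds or a shift in pH or redox state alters the color, the change is in the liquid, and your washes discard that liquid before you take a reading.

Run the comparison as you have planned it:

1. Inoculate all six bottles to the same starting density from precultures of similar age, and incubate them together.
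2. At time zero and every six hours, mix each bottle and withdraw the same volume, keeping the bottle anaerobic.
3. Pellet the sample, wash it twice and resuspend it evenly in its original volume of saline.
4. Zero the spectrophotometer on saline and read the suspension at 600 nm. Dilute dense samples into the linear range with saline and multiply by the dilution factor.
5. Plot OD against time for each bottle. For bottles that grow, take the specific growth rate from the slope of ln(OD) during the exponential phase.
6. Compare the strains by growth rate and maximum OD, giving the mean and spread of the three bottles.

If the wild type holds at its starting value while the tolerant strain climbs, report that only the tolerant strain grew detectably in this medium over three days.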